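Read hastily, a sugar chain that survives a galactose-removing enzyme has no terminal galactose. Yet zebrafish egg chains can end in one galactose stacked on another, a cap that the bovine testis enzyme leaves untouched.

My other reading concerned genome screening. A standard database can miss the gene ail in Yersinia enterocolitica strains that carry it, probably because its reference version is too different. Both tests report an unfamiliar form as absent.

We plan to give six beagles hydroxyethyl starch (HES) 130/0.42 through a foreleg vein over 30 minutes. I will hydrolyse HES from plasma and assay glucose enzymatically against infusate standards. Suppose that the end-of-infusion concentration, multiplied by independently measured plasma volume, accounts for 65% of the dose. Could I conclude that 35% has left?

My total also depends on recognising one form, and will fall short if others gain ground. Hydroxyethylated glucose is my capped chain or divergent gene: the enzyme misses it, so any increase in its share would exaggerate elimination.

In pigs, most of that increase precedes the end of a 30-minute infusion, probably through early removal of lightly substituted starch. A total-glucose assay reads about 15–30% higher from then through four hours. For dogs this is only a suspicion, but I cannot assume that my first sample resembles the infusate. I will run o-toluidine, which detects both forms, alongside the enzyme on every hydrolysate, check agreement in ice-cold spiked plasma processed immediately, and calculate the loss from o-toluidine.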